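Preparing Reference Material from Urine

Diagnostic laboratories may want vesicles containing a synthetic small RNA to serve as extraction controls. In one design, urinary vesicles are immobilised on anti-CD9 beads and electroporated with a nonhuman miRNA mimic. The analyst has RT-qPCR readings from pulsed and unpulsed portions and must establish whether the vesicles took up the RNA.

The usual approach adds mimic directly and trusts washing and RNase A to remove whatever stays outside. However, enough survives on the beads to disguise genuine loading. The remedy is to pretreat the vesicle-bearing beads with about 25 µg/mL poly(A) RNA for 5 minutes before introducing cargo. With background suppressed, compare no pulse, the conventional 1 kV/cm and 3 kV/cm, which can load more. Because performance with urine is unproven, verify that pretreatment reduces the unpulsed reading and that enrichment grows with field strength.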